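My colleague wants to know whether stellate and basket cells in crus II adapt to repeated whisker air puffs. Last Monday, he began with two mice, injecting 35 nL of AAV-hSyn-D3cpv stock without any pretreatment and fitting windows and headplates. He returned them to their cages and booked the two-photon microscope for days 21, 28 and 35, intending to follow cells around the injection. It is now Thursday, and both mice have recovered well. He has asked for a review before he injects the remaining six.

**Review:** He should look at those two mice today. The interneurons are usually bright by days 3–4, and without mannitol they may be usable only until about day 6. Axonal blebbing is followed by death within two to four days, so all three bookings may come after his cells have disappeared.

The first pair can serve as a pilot. He should collect stacks now and revisit the same cells every two to three days, looking for beaded basket axons, swollen cell bodies and losses. The deadline belongs two to three days ahead of the earliest change. Ordinary brightness and resting calcium are no assurance of survival.

For the remaining animals, I recommend the following changes.

1. He should give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. This stretches the usable period to roughly day 12 and makes day 10 a prudent finish, compared with day 5 otherwise. This version needs its own pilot.

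2. He should shorten the spacing. Since the latest start equals deadline − (sessions − 1) × spacing, weekly sessions would have to begin four days before injection. At two-day intervals, he can start as late as day 6, and days 5, 7 and 9 allow one day of slippage.

3. Handling, exposure to the rig and any injection habituation should precede surgery. After about three days of recovery, healthy mice can practice head fixation while he maps cells on days 3–4. Longer training requires an earlier headplate surgery.

4. He should repeat the stacks at each session and about three days after the last, flagging recordings that closely precede damage, because deterioration could resemble adaptation. He should also counterbalance any treatments and inspect unimaged fields, where damage would argue against a laser effect.

Support for these timings is limited, and the mannitol figure applies to windows fitted 24 hours after injection. His own pilot should settle the dates, and only demonstrated longer survival would justify later sessions.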